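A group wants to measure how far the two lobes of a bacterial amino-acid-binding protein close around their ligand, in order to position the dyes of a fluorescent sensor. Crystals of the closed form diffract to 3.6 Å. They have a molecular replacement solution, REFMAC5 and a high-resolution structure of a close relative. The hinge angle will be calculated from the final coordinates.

Reflection counts fall with the cube of the resolution limit, leaving these coordinates poorly determined. Hence borrow distances through ProSMART for 40 cycles (EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02, EXTERNAL DMAX 4.2). Borrowed distances can bias the hinge, so afterwards substitute jelly-body restraints, sigma 0.01, for 20 cycles before measuring it. Weight both runs automatically.

Parameter counting suggests that riding hydrogens are harmless. In practice they usually lift R free about half a point, so specify MAKE HYDROGEN NO. That effect is unexplained, and toggling the keyword tests it locally.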